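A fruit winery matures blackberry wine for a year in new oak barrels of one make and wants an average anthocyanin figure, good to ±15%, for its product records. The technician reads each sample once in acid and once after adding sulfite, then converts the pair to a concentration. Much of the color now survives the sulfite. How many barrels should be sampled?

The estimate is proportional to T − R, where T is total color and R is scaled resistant color. Its coefficient of variation (CV) is therefore √[var(T) + var(R) − 2cov(T,R)]/mean(T − R). Polymerization shrinks the denominator, so evenly colored barrels can disagree widely.

Setting the 95% half-width, t × CV/√n, to 0.15 gives n = (t × CV/0.15)². Grape wine CVs can reach 0.3–0.5, implying dozens of barrels. Blackberry values need measuring.

First compare liquid chromatography or pH-differential results on the same barrel samples. Their CVs may be only 0.03–0.10, though evidence is slight and the reason unknown.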